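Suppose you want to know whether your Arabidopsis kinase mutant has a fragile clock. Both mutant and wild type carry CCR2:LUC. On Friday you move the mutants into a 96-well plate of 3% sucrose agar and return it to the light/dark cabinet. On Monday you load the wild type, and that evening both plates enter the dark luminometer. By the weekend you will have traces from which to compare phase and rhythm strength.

That schedule could manufacture your phenotype. Additional cycles in wells can make rhythms fade faster once darkness begins. After three, even normal seedlings might peak about three hours late, and something like a quarter might defeat the fitting program. Nobody knows why.

So finish entraining both genotypes on their growth plates, move them together near the end of day six, and record at lights-off. If you need another run, sow another batch for it.

Next, run FFT nonlinear least squares over a shared stretch of at least three cycles. Read phase at the second circadian peak and precision from the standard deviation of period.

What about seedlings that return no fit? Discard them and you have discarded the very weakness you came to measure. Give their percentage, then add their number to the sum of the fitted relative amplitude errors and divide by all seedlings. Bigger means weaker.

Those rough sizes rest on a single laboratory's experience. You can check yours by giving equally old wild types zero to three cycles in wells.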